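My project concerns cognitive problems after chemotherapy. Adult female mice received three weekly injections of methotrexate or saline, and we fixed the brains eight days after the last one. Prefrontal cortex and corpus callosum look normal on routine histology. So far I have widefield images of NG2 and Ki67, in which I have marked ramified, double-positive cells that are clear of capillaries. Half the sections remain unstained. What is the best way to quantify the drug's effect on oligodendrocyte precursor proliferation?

Some of the cells you marked may be microglia. These can carry NG2 and stay ramified during division, including in brains with normal histology. A mild insult can change their numbers sharply: in young adult rats, expect about an eightfold rise in dividing microglia a week after 10 Gy of radiation. That knowledge rests on single doses in males and may not transfer to your mice. If methotrexate does something similar, however, it could exaggerate a rise in precursor division or conceal a fall. You can find out as follows.

1. Combine Iba1, NG2 and Ki67 on unused sections from drug-treated and age-matched saline mice. This is the change that matters most. Many microglia would escape a CD68 stain.
2. Replace widefield images with confocal stacks spaced at about 0.5 µm. Precursor processes often run along microglia, so look for labeling that wraps the Ki67+ nucleus itself.
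3. Sort by Iba1 first. Positive cells are microglia or macrophages, with or without NG2. The remaining nonvascular NG2+ cells are presumptive precursors.
4. Test that assignment with NG2, Iba1 and PDGFRα on further sections. You should find PDGFRα in virtually every NG2+/Iba1− cell.
5. Give the densities of dividing precursors and dividing Iba1+ cells per cubic millimeter, with cortex and callosum shown separately and the age and interval specified.
6. Within each group and region, divide the number of triple-positive cells by the number of all NG2+/Ki67+ cells to obtain c. The precursor fold change equals the total NG2+/Ki67+ fold change × (1 − c_drug)/(1 − c_saline).

Should restaining fail, call the cells proliferating NG2+ cells and state that they may include both precursors and microglia. Identifying precursors by PDGFRα with Olig2 would make the correction unnecessary. Neither approach shows whether the population grows or produces oligodendrocytes.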